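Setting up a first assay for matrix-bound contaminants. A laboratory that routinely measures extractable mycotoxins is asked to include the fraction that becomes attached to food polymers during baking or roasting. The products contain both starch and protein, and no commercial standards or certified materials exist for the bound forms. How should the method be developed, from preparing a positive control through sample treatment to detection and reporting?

Build the method around enzymatic digestion of the washed extraction residue, followed by LC-MS/MS, using a positive control you make yourself. Start with one toxin and one product, because release chemistry differs between toxins.

For the control, spike starch, gluten and blank flour separately at about 1 to 10 mg/kg and heat under realistic conditions, such as 180 °C for 20 minutes. Include unheated spiked and heated unspiked portions. Also heat the toxin with methyl glucoside and N-alpha-acetyllysine, as these soluble models often reveal likely linkages and fragments. Methyl glucoside can consume citrinin without giving detectable conjugates, so for that toxin take your reference spectra from a digest of heated, heavily spiked starch (about 2 mg/g).

Then treat controls and samples alike:

• Extract 1 g of finely milled material with your routine solvent at least three times, until the final wash is negative. Keep the extracts, which may contain soluble conjugates.

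• Evaporate residual solvent, then digest the starch with thermostable alpha-amylase near pH 6 at 80 to 90 °C for 30 minutes, followed by amyloglucosidase at pH 4.5 and 55 °C for two hours.

• Digest the protein with Pronase at pH 7.5 and 37 °C overnight. Include separate starch-only, protein-only and enzyme-free treatments to see which polymer holds the toxin, plus an enzyme blank.

• Clean up on polymeric SPE, since immunoaffinity columns may miss adducts.

• Measure the parent and its sugar or amino acid adducts, ideally locating them by high-resolution MS before setting up MRM transitions. For citrinin, target the glucose adduct that has lost both water and CO2 (protonated, m/z 369.154), because the intact ester is barely detectable.

Check that free toxin survives the digestion, and increase enzyme dose or time until the yield plateaus. Alkaline hydrolysis is simpler when it gives one stable product, as with fumonisins, and is a useful fallback for ester-linked forms.

Report extractable toxin and toxin released under the stated conditions separately, in parent equivalents, with precision and quantification limits. Label adducts measured against the parent as semi-quantitative. Released parent may have been merely entrapped, and spike recovery does not establish release efficiency. Freeze a large batch of the heated control in single portions so that every run has the same benchmark.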